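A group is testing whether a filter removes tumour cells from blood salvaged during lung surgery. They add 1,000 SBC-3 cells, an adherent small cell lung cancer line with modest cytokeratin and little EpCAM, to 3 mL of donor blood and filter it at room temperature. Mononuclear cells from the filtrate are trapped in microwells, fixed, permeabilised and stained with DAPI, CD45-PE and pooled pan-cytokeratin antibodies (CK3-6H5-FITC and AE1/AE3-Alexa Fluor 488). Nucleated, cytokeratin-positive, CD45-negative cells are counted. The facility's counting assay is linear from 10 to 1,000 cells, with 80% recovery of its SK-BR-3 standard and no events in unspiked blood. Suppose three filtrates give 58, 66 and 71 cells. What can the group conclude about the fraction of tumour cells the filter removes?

The three filtrates average 65 cells from 1,000 added. Dividing by the facility's 80% recovery gives about 81 cells passing, or roughly 92% removal. That calculation assumes that an SBC-3 cell in the filtrate is as likely to be counted as an SK-BR-3 cell in the standard.

Some possible problems look minor. The counts lie within the linear range, and their scatter is about what counting noise alone would produce. Unspiked blood gives no events, so false positives are unlikely to explain them. Low EpCAM would matter for antibody capture, but these microwells trap cells physically and the stain does not use EpCAM.

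Cytokeratin is another matter, because it decides whether a cell is scored at all. SK-BR-3 is a large, strongly cytokeratin-positive breast cancer line, while SBC-3 expresses it modestly. Pooling antibodies should help, but it cannot guarantee that dim cells clear the threshold. A tumour cell that passes the filter and stains faintly would be recorded as a nucleated, double-negative cell and credited to the filter. The two lines may also be recovered differently during mononuclear cell preparation. Linearity offers no protection, since an assay can miss a constant fraction and remain perfectly linear.

The size of this effect could change the conclusion. If SBC-3 recovery were 80%, removal would be 92%. At 20% recovery it would be about 68%, and at 6.5% the same counts would arise with no removal whatever. I have no measurement that places this line within that range. Any cells sticking to tubes would also be counted as removed.

I would report that the filter lets tumour cells through, at least about 6 to 7% of the nominal spike, so removal is at most about 93% and its actual value is undetermined. To obtain it, the group should split SBC-3-spiked blood into filtered and unfiltered portions, handle and stain them identically, and take one minus the ratio of total counts. I am confident the present data cannot establish 92% removal. I expect that figure to be an overestimate, but cannot say by how much.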